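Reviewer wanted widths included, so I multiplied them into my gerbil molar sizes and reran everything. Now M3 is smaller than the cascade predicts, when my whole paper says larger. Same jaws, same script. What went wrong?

Probably nothing went wrong. The same M3 can be larger than predicted by length and smaller by area, because length and width can change differently along the row. Gerbil M3s are narrow, while M2 is nearly as wide as M1, so including widths can shrink M3 while barely changing its prediction (M3/M1 = 2 × M2/M1 − 1). For example, relative lengths of 1, 0.60 and 0.25 put M3 above the predicted 0.20, but relative widths of 1, 1 and 0.60 drop it to 0.15.

Calculate three jaws by hand from the raw measurements to separate the possibilities:

1. If the reversal holds and the widths look right, it reflects tooth shape, which the width ratios should show. Length times width usually overestimates all three crowns, but unequally, so trace outlines on about ten jaws to see whether the reversal persists.
2. If the widths look odd, check for swapped columns, mismatched specimen IDs or mixed units, and remeasure a few.
3. If your results differ from the script's, check whether it still predicts from lengths while observing areas.

If the reversal stands, give both measures equal weight, since neither is established as better. The cascade was formulated for lower molar crown areas, but length may be less genetically entangled with body size. Report both analyses, giving mean observed minus predicted M3/M1 with a 95% confidence interval, and name the measure wherever you say larger or smaller. If an interval includes zero, you have no clear mean departure by that measure. If the length interval lies above zero and the area interval below, your conclusion becomes that M3 is longer than predicted but smaller in area. Revisit any developmental explanation that relied on a large M3, and tell the editor that the reviewer's suggestion changed the finding.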